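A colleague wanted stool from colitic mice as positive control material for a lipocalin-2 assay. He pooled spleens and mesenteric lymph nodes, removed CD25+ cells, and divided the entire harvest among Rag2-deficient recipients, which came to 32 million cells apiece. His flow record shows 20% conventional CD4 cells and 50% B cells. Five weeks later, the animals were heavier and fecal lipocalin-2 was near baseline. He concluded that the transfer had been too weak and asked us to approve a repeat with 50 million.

The outcome of a mixed-cell transfer depends on the absolute number of each subset, because regulatory T cells are regenerated after injection. He gave 6.4 million conventional CD4 cells and 16 million B cells. About 6 million of the former and 10 million of the latter can prevent colitis, provided that some CD25−Foxp3+ cells survive depletion, and about 1% of CD4 cells is enough. His mice may therefore be protected, and a larger dose is unlikely to help. The repeat should go as follows.

1. Stain the depleted suspension for CD4, CD25, Foxp3 and B220. Calculate each subset as viable cells injected times its fraction, and compare it with those amounts.
2. Lower the dose to about 3 million CD4+CD25− cells, or 15 million cells of this mixture. This is the change that matters most.
3. Should more T cells be necessary, take out B cells, which converted regulatory cells need in order to accumulate, or use purified CD4 cells. Removing residual Foxp3+ cells by reporter sorting also lifts protection, but risks deaths within four weeks.
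4. Run a small pilot with the new dose, his previous dose and the standard 20 million splenocytes. Collect colons at about day 28, however well the animals look.
5. Bleed on days 14 and 28 to measure the Foxp3+ share of CD4 cells. Differences may appear at the first bleed. At the second, expect a few percent with disease and a little over twice that with protection, without treating either as a cutoff.
6. Label stool as positive or negative only after histology. A mouse can gain weight and carry many regulatory cells yet have a badly inflamed colon. Congenic markers can show whether converted cells are lacking.

The numerical guides have thin support and apply to spleen preparations. Adding lymph nodes is an extrapolation, and local flora or depletion quality could alter the boundary, so his pilot should decide the final dose.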